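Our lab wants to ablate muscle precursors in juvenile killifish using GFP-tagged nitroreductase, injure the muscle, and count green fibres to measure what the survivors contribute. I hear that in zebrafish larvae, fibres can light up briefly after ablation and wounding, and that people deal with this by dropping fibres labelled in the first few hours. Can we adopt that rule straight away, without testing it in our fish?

Copying the cutoff is the natural move, but check it first. The effect comes from bench experience with mCherry in larval zebrafish, and even there the exclusion's effect on accuracy is unknown. Your species, age and fluorophore differ, and real fusion also fills fibres quickly. Image the same muscle in ablated and vehicle fish before injury, at about two hours, and over at least two days, looking for early label that fades. Report any such fibres separately, with totals both ways. Take your timing from the vehicle fish, and count new, lasting label.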